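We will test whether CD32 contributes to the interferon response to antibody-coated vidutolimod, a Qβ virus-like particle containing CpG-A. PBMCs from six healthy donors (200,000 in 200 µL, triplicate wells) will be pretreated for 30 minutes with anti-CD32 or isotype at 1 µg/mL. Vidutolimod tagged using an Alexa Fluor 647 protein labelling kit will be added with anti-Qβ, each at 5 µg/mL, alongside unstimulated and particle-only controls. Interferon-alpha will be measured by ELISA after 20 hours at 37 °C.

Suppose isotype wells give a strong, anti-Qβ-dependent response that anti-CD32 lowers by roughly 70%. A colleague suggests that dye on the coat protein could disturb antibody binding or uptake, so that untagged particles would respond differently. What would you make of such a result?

The dye concern is chemically reasonable. Protein labelling kits modify exposed lysines, and Alexa Fluor 647 adds bulk and negative charge, so heavy labelling could mask some epitopes or alter how particles stick to cells. To overturn this result, however, the tag would have to either prevent antibody coating or create a route of uptake that merely looked dependent on CD32.

The controls speak against both possibilities. A strong response that requires anti-Qβ means that the tagged particles still bind enough antibody and still deliver active CpG-A. If the dye were driving stimulatory uptake by itself, the particle-only wells would respond too. The isotype and anti-CD32 wells also receive the same tagged preparation, so any loss of potency is shared and cannot explain the gap between them. Untagged particles might give somewhat different absolute interferon levels, but they would display the same antibody Fc regions, and there is little reason to expect them to bypass the receptor.

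The reduction also fits the biology, since CD32a takes up immune complexes and delivers their DNA to endosomal TLR9 in plasmacytoid dendritic cells. Average the triplicates and compare treatments within each donor, giving six paired observations. The remaining 30% could reflect incomplete blockade or other uptake routes.

I would accept the result as good evidence that CD32 contributes substantially to the interferon-alpha response to antibody-coated vidutolimod.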